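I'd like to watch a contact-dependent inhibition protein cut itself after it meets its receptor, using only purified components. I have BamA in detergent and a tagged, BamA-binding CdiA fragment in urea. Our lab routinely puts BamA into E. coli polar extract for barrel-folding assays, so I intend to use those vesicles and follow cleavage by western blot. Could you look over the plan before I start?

Make the vesicles from DMPC (14:0 phosphatidylcholine). Polar extract supports BamA's folding activity, but CdiA appears merely to dock on BamA and insert itself, and you should expect no cleavage in extract. Saturated C10–C14 phosphatidylcholines work, with DMPC best.

Reconstitute at about 600 lipids per BamA, then incubate 2.5 µM BamA with 1 µM CdiA for four hours at a steady 25 °C. Include empty DMPC liposomes and calculate cleaved/(cleaved + uncleaved). Expect about a tenth cleaved without BamA and over two-thirds with it, so receptor dependence stays clear.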